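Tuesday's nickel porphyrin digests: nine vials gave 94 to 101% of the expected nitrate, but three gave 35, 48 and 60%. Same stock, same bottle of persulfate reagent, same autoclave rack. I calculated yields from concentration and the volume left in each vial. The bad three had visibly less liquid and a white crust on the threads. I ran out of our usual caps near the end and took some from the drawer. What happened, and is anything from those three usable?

The drawer caps almost certainly leaked in the autoclave. The crust is dried reagent salt, left where digest escaped through the threads and took nitrogen with it. Evaporation alone wouldn't lower your yields, because you used the remaining volumes. Early loss of reagent may also have left some porphyrin unoxidized.

Check that those three really have the odd caps, and look for damaged liners or chipped rims. Then compare concentrations with the good nine. Similar or higher values fit lost liquid, with some evaporation, while lower values or a colored film point to incomplete digestion as well.

I'd exclude all three from your recovery figures and wouldn't report their δ15N. Spilling fully digested liquid doesn't fractionate nitrogen, but partial oxidation can, and unknown liners may add some of their own. Since these came from a stock, repeating them is easier than validating them. The other nine show that your method works.

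Redo them with your usual caps, or autoclavable PTFE-lined ones tested first on vials of water, and use the slow-exhaust liquid cycle. Weigh each sealed vial before and after, and flag any that loses more than 1 to 2% of its liquid.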